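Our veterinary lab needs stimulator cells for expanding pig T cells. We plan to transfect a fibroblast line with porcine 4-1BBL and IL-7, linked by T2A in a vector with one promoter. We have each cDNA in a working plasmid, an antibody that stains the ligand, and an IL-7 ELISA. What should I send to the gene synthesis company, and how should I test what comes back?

Request two inserts, with 4-1BBL at the front of your preferred one. That insert should contain a Kozak sequence, the complete ligand minus its stop codon, T2A, and IL-7 with its native signal peptide and a stop. The ligand's own signal anchor handles targeting, so give it no leader.

The second insert reverses the genes. It looks better on paper, because the ligand gains just a cytosolic proline instead of roughly twenty extracellular residues. However, following a secreted protein can cut the fraction of cells displaying a type II ligand by around a hundredfold while sparing secretion. That knowledge is confined to mouse 4-1BBL with IL-12, which is why your pig genes deserve a direct comparison.

When they arrive, transfect each beside your two existing plasmids combined, using the same total micrograms per well. On day two, count ligand-positive intact cells by flow and quantify IL-7. Drop any insert missing either protein. Finally, measure T-cell expansion, since good staining does not guarantee potency. If expansion disappoints, look for uncleaved product on a western blot.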